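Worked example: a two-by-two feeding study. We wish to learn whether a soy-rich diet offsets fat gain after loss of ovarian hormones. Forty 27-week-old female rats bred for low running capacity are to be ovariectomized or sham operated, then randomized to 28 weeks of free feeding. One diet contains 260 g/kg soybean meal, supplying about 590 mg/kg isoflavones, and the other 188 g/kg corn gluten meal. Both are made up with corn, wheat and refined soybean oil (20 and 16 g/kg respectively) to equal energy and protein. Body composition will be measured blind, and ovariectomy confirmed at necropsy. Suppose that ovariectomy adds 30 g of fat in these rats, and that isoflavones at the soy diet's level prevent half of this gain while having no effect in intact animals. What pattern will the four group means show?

I'll picture an ovariectomized rat on the soy diet. Her ovarian hormones fall within days, and she eats repeated meals totalling roughly 15 to 20 g daily, taking in about 9 to 12 mg of isoflavones. Her exposure dips between meals but is renewed for 28 weeks. A short fast or transfer before measurement could lower her blood isoflavones, but it cannot undo months of fat deposition.

I then wonder whether her counterpart on corn gluten is also getting phytoestrogens, since she eats soybean oil. To hide the difference, she would need an appreciable fraction of that 590 mg/kg. Isoflavones stay with the meal during extraction, and refined oil contains only traces. Even allowing a generous 10 mg/kg of oil, her 16 g/kg would supply only 0.16 mg/kg of diet, thousands of times less. Corn and wheat add very little isoflavone, so she remains effectively unexposed.

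I therefore expect the two sham groups to have about the same fat mass, the ovariectomized controls to be about 30 g above them, and the ovariectomized soy group about 15 g above them. That is a surgery-by-diet interaction of about 15 g, with soy halving the gain after ovariectomy and leaving intact rats unchanged.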